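NADH oxidation is meant to measure the activity of respiratory complex I. Preparations from the yeast Yarrowia, however, can carry a second NADH-consuming enzyme, so dead mutants look active. An enzyme-free blank omits the contaminant too.

Weighing a cell in liquid is meant to measure biosynthesis. But cells swell as they enter mitosis, probably taking up ions that register as growth. In both cases, something travels with the sample and adds to the reading.

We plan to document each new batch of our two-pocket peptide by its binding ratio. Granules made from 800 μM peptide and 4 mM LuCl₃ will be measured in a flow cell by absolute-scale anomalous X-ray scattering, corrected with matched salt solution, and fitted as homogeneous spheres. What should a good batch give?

Here the shared reading is lutetium scattering, and the probable fellow traveller is salt accumulated inside granules, which the blank lacks. Although true binding should be two or modestly more, since spare carboxylates can hold extra ions, this fit calls every ion bound and could return around twenty, so a good batch would fail specification. No selective substrate or swelling inhibitor is available here, so divide the signal in the model:

1. Build spheres from peptide·Luₓ, a peptide-free LuCl₃ phase and water.
2. Fit each solute's density and volume fraction within plausible limits.
3. Record x from the peptide phase only.
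4. Assay washed pellets by ICP-OES and ultraviolet absorbance, preferring their ratio whenever x is loosely determined.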